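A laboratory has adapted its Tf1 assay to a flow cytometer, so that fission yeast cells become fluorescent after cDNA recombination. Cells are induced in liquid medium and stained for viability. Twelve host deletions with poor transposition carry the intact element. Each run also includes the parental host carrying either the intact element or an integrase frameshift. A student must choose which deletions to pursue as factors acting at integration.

**1. Most people would first keep every deletion that scores at least as high as the frameshift. Why is that too generous?**

The frameshift removes integrase protein along with its activity. The protein promotes recombination without catalysis, and a host blocked only at integration retains that help. Expect roughly two-thirds of wild-type recombination with inactive Tf1 integrase, but a little under half with none. A deletion matching the frameshift therefore lacks about a third of the expected signal. Counting fluorescent cells does nothing to remove this biological difference.

**2. How should the student set up and score the comparison?**

She should make several integrase active-site substitutions in the fluorescent reporter and confirm that they eliminate integration at normal protein levels. She then runs them with wild type, the frameshift and all deletions in replicate cultures.

For each strain, she divides fluorescent live cells by total live cells, then divides by the wild-type frequency to obtain R. The mean R of the catalytic mutants is B, and R/B estimates how much of the expected signal remains. She sets a cutoff on R slightly below B, allowing for variation among alleles and replicates. If B were 0.67, then 0.60 could serve, but she must measure B on her own instrument. Lower scores suggest trouble with expression, reverse transcription, nuclear import or recombination itself. Integration could be impaired too, especially if transposition falls much further.

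**3. What remains to be checked in deletions that pass?**

She should quantify Gag and integrase, setting aside strains reduced twofold or more, and measure mature cDNA by DNA blot. She should also put the frameshift element into each candidate. If integrase supplies the extra signal, recombination should drop to the parental frameshift level. Even then she has only late-step candidates, because total cDNA does not establish nuclear delivery and recombination may not track nuclear cDNA proportionally.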